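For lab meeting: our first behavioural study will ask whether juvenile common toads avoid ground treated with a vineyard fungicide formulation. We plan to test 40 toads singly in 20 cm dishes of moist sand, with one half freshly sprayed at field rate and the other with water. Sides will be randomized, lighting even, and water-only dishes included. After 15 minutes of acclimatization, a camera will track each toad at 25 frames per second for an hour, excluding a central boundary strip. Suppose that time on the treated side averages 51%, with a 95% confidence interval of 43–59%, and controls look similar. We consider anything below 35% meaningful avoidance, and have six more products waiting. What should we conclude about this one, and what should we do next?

The interval sits well clear of 35%, so it's tempting to call this product not avoided and move on. But that treats the first hour or so in a strange dish as representative of how a toad chooses ground, and we haven't measured that.

Could the toads simply have sat where we put them? If each stayed on one side, the scores would all be zero or 100, with a standard deviation near 50 points. Our interval with 40 animals implies about 25, so most must have visited both halves, and immobility can't be the main explanation. A side bias doesn't survive the randomization and water controls either.

Suppose instead that they moved, but weren't yet choosing. A recently handled toad in a bare dish may circle the wall looking for a way out, which gives about 50% whatever is on the sand. The formulation might also become unpleasant only after prolonged contact with the belly skin, once the animal settles to take up water. Avoidance would then emerge over hours, as resting bouts on the treated side get cut short. From general toad biology, I'd also expect activity to change after dark.

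Would anything in our design reveal that? The controls would look just the same, and neither 25 frames per second nor more animals can show a response that starts after filming ends. True indifference remains quite possible, but it predicts the same result as delayed avoidance. Since a vineyard toad may spend all day on sprayed ground, I think the risk is too large to carry into six more products.

So I'm confident only that there was no meaningful average avoidance between 15 and 75 minutes. Let's hold the other six and repeat this product with fresh toads and the same controls for 24 hours, filming the dark period under infrared and keeping both halves equally moist. We'll apply the 35% threshold in time blocks fixed beforehand, and let that time course set the duration for the remaining products.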